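A chloroform and methanol wash can make cat faeces easier to test for parasites. Without it, more PCR inhibitors follow the DNA through magnetic-bead extraction, delaying amplification and sometimes making an infected animal look clear.

Sheep nasal swabs also give inhibitory extracts, possibly through excess background DNA, so that diluting them tenfold can expose overlooked carriers of a respiratory bacterium. In both, a weak signal reflects what accompanies the target.

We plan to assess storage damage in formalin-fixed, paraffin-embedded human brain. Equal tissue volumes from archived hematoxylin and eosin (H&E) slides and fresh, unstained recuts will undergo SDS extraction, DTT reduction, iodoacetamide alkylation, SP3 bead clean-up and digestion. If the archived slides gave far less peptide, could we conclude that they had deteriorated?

Only one group takes additives into the reactions, and interference can imitate missing material. Stain here corresponds to the PCR inhibitors, and low yield to the false negative, so we could wrongly write off a usable archive. Reducing and alkylating in H&E lysate can itself cut yield by up to 80%, probably through eosin.

Cleaning first prevents this loss, whereas dilution is not an established remedy here.

1. Extract without DTT or iodoacetamide, including freshly stained recuts as controls.
2. Bind to beads in 70% acetonitrile.
3. Wash twice with 70% ethanol and once with acetonitrile.
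4. Resuspend, reduce, alkylate and digest.
5. Measure peptides fluorometrically, and consider deterioration only if archived slides still trail the stained controls.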